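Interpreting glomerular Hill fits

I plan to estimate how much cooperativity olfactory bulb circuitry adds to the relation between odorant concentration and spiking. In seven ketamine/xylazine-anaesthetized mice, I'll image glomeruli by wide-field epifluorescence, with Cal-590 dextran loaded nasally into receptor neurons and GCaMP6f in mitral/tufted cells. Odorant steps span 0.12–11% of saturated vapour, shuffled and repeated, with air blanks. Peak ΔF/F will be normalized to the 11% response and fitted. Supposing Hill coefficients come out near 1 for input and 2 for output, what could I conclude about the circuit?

Your input and output are read through different indicators, and that matters here. Cal-590 binds one calcium ion, giving a Hill coefficient near 1, whereas GCaMP6f binds cooperatively, with a coefficient of roughly 2 or a little more. If calcium rose identically in both compartments, the sensors alone could therefore produce about the difference you expect. Normalizing to the 11% response only rescales the curves, and blanks, shuffling and more mice leave the bias intact.

You could conclude that output fluorescence rises more steeply with concentration, but not that the circuit adds cooperativity. Nor can you simply divide by the sensor's coefficient, because its contribution depends on resting calcium, saturation and how spikes translate into calcium in each compartment.

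To estimate the circuit's share, calibrate each signal against known spike rates and fit the converted responses, or record spiking directly. A useful first check is to express GCaMP6f in the receptor neurons of separate mice. If their coefficient also approaches 2, the sensor accounts for most of the gap.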